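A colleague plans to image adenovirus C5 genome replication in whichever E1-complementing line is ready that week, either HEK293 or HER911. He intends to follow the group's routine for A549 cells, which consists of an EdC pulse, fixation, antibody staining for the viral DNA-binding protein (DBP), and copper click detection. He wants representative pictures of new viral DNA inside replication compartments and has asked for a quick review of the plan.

The DBP staining can stay, but the label and its detection both need to change. EdC gives no useful adenoviral DNA signal in either of the proposed lines. The genomes still replicate, so his pictures would misrepresent an active infection, however reliable the routine is in A549 cells.

He should instead supply 5-vinyl-2′-deoxyuridine (VdU) at 50 µM over hours 16 to 20 after infection. Once the cells have been fixed, permeabilized and stained for DBP, he should apply acridine orange–6-methyl-tetrazine (AO-6MT), freshly prepared at 50 µM in PBS, for 4 hours at 37°C. A sample without VdU should go through every step to show the background.

The tempting shortcut is to borrow a standard tetrazine, but XFD488-6MT and 5-TAMRA-6MT both fail to stand in for the intercalating AO-6MT. He should also leave out GFP, whose spectrum overlaps with the dye, and keep to fixed cells, since extended staining of live VdU-labeled cells halts replication. I recommend going ahead in either line once the plan specifies VdU and AO-6MT.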